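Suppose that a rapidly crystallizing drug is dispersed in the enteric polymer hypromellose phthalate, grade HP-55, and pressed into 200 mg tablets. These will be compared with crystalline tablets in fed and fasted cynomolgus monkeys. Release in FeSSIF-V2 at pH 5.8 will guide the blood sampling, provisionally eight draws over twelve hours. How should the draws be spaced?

The schedule rests on comparing unlike products at a single conventional setting. Each has its own working range, so their order can change when real use departs from that setting. In platelet testing, a calcium diluent beats plain saline for one activator in rested blood, yet apparently loses in freshly drawn blood, for unknown reasons.

Here the setting is acidity. An enteric carrier needs a sufficiently high pH to dissolve, while the fed monkey's intestine reportedly spans about 5–6. Dispersions in a related polymer, HPMCAS-HF, can release well at 5.8 but poorly at 5.0–5.5, where the drug probably crystallizes inside the wet matrix. Twelve hours of sampling could then miss the peak altogether. HP-55 dissolves at a lower pH than HF, so for it this is only a suspicion.

Settle it before spacing the draws. Run both products in triplicate at pH 5.0, 5.5, 5.8 and 6.0, for five hours at 75 rpm, loading at least twice crystalline solubility. Examine the residues by X-ray diffraction. Supersaturation throughout would lower the risk. If only the dispersion falters at the acidic end, and leaves crystals, prepare for lower, much later exposure: add draws between 8 and 24 hours, and continue to 48.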